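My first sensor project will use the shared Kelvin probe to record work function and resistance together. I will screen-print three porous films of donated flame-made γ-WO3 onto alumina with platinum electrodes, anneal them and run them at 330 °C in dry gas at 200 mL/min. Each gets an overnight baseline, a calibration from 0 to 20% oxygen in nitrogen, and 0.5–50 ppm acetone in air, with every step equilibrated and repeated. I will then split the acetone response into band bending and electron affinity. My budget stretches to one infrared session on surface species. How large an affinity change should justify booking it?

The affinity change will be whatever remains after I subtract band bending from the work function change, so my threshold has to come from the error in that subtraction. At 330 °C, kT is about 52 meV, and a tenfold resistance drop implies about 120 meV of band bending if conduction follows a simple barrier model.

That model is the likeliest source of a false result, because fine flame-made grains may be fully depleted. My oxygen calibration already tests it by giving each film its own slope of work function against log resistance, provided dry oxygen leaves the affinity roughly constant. Everything rests on that proviso, so what would I see if it failed? Work function could move without a matching resistance change, and a fitted line would pass that error into every acetone result. It took experiment on flame-made γ-WO3, rather than theory, to find that its oxygen series can be non-monotonic and yield no usable line. That rests on sparse evidence with no established cause, so my own films must decide.

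Before choosing a threshold, I will check that both signals increase reversibly with oxygen and that work function is straight against log resistance. A film that passes keeps its calibration. For one that fails, I will report the oxygen data unfitted, obtain the acetone series' own slope, and give affinity as a range over plausible slopes. A straight acetone line reasonably near 120 meV per decade would be consistent with band bending, without proving constant affinity. I will book infrared only for a reproducible departure that neither slope choice nor noise can remove.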